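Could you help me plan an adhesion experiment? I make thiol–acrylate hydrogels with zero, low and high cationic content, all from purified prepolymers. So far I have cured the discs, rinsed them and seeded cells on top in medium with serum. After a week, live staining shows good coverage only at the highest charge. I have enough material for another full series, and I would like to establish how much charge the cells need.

First find out whether the trend survives cleaning the finished gels. Even with purified prepolymers, rinsed gels can suppress colonization, probably through unbound polymer or solvent. Strong charge can mask this, so even a tenfold advantage may vanish once the neutral gels are clean.

1. Divide every formulation, including the neutral one, into rinse-only and dialyzed groups. Stagger casting so that you seed them together.
2. Dialyze the cured discs for several days in a large excess of water, changed daily. This is the key step, and overnight may not suffice.
3. Disinfect them in 70% ethanol for one hour. Treat some undialyzed discs too, because ethanol may itself extract residues.
4. Wash all discs three times in sterile PBS, then equilibrate them in medium for one hour at 37°C.
5. Seed them alongside tissue culture plastic controls. Count after a few hours to distinguish attachment from growth. On days 3 and 7, measure live density, spread area and circularity (4π × area/perimeter²).
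6. Divide cationic by neutral density within each treatment. Test the charge-by-purification interaction by two-way ANOVA on biological replicates.

If the ratio approaches one because neutral gels improve, your cells do not need a cationic network. Lengthen dialysis until neutral counts plateau, then recheck stiffness and swelling in PBS, since ester crosslinks can hydrolyze.

Look at shape as well, because cells on weakly charged gels may stay rounded after their numbers recover. Finding few dead cells does not show that a gel is clean, as unattached cells wash away. If you test gel-conditioned medium, include neutral gels and use medium incubated without gel as your reference.

The evidence is limited to one cell line and polymer system in serum, with no residue identified. Other cells or serum-free cultures may still need adhesive motifs. Never apply this treatment to gels containing encapsulated cells.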